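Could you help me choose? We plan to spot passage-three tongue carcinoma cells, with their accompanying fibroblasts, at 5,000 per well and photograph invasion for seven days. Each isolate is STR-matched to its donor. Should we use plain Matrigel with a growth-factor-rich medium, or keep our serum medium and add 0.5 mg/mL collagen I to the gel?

Mixed-up cultures are the usual fear with patient material, but your STR matching covers that. I would look at the choice to stimulate cells through the material that holds them in place. Contractile cells given fibres to grip can drag their support inward, and the support may fail before the measurement is finished.

Your fibroblasts are such cells. Collagen activates them, and they pull on it, probably through integrins. Your last photographs would show a shrinking footprint, and an invasive isolate could be scored as a quiet one.

Take the first option. In dense mixed cultures like yours, added collagen can destroy the gel in about five days, and no safe dose is known. Use pure Matrigel at 4 mg/mL, and drive invasion with complete Endothelial Cell Growth Medium 2 mixed 1:1 with fibroblast-conditioned medium. For the latter, grow cancer-associated fibroblasts to 80–90% confluence in DMEM/F12 with 10% fetal bovine serum, then centrifuge the medium and filter it at 0.22 µm.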